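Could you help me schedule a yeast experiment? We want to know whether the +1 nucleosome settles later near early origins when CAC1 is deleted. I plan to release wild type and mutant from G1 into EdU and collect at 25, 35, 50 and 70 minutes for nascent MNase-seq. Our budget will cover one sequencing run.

Most people would copy the wild-type labelling conditions for both strains. In cac1Δ, however, those conditions may provoke a checkpoint response and wreck S phase, making stress resemble late nucleosome positioning.

Spend your first week releasing each strain with and without the intended dose. Measure DNA content by flow cytometry, ideally alongside a Rad53 phosphorylation blot. If the mutant is just as slow unlabelled, troubleshoot the strain or synchrony. If EdU perturbs either genotype, lower exposure and repeat, or change both to isotope labelling. Book sequencing once both replicate normally with your chosen label.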